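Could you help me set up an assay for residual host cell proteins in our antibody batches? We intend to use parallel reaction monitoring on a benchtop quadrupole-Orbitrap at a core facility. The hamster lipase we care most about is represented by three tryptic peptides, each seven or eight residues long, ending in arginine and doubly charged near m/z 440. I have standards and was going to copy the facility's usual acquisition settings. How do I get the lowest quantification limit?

Put your first injections into collision energy. On a Q Exactive Plus, peptides like yours usually yield their strongest fragment signal at a direct energy of 10-12. The routine normalized setting of 27 converts to around 21, so both copying it and adjusting it slightly leave signal unused. Other models may show the same gap.

Ask which instrument you will get. If it is a Q Exactive Plus, select direct energy and run the standards at its floor of 10. Continue with 12, 14 and onward until the response is plainly falling. You can judge this by adding the areas of each peptide's ten largest fragments. Often the first injection wins, and you should document that maximum as being at the instrument limit.

On a different model, begin with a randomized comparison of direct 10, 12, 16 and 20 against the facility's setting.

Next, spike the standards into digested antibody and look for interference. Wherever you need a cleaner quantifier, read the best energy from that fragment's own curve. Fix each peptide at its winning setting, and then establish your quantification limit.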